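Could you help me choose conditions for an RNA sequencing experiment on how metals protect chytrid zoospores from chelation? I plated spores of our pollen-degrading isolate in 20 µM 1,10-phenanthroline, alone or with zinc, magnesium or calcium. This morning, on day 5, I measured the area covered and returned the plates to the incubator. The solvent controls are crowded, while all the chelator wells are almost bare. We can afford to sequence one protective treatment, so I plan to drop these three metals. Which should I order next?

Keep all three candidates for now. A metal can keep spores alive without letting them grow, and your images cannot distinguish those spores from dead ones.

Today, give every well plain medium without chelator or added metal, checking that the spores stay behind. Handle the chelator-only wells identically. Image again in about four days, then subtract chelator-only coverage from each metal-plus-chelator value on both dates.

An advantage that emerges only afterward means that the metal preserved the ability to recover. If it holds across independent harvests, that metal is a candidate for sequencing.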